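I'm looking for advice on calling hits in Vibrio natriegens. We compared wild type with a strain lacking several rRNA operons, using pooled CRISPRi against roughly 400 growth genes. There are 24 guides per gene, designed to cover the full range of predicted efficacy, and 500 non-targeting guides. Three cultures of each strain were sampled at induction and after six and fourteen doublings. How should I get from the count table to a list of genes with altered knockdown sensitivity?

Above all, compare the strains' fitted fitness at zero predicted efficacy, and merge those hits with the ones from area between curves. When a gene is already acutely sensitive, medium and strong guides flatten both strains to the same floor. Further sensitization shows only with the feeblest guides, and averaging over the entire curve can bury it.

Work through the data in this order.

1. Convert counts to log2 fold changes, centered on the non-targeting guides, comparing strains at matching doublings. Put efficacy s on a scale of 0 to 1.
2. For each gene and strain, estimate plateau B, steepness H and midpoint M in f(s) = B/(1 + exp(−H(s − M))). Your weakest guides may still repress, so M must be free to fall below zero and f(0) must not be fixed at zero. Retain genes that look uniformly depleted.
3. Average f_mutant(s) − f_wildtype(s) over s to get the area score.
4. Evaluate the same difference at s = 0 for every gene. If coverage stops short of zero, use the weakest efficacy represented in both strains. On either score, a negative value means the mutant suffers more.
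5. Run a paired bootstrap that captures variation among cultures. Nominate a gene if either 95% interval excludes zero, and treat both sets of tests as one family for false discovery control. A small area never disqualifies a weak-end hit.
6. Tabulate the union, noting direction and the score responsible.
7. Plot mutant against wild type for both measures. Most genes should hug the diagonal. Assess hits against any overall shift, although removing it could also remove a real response shared by translation genes.
8. Verify that several weak guides, all above the detection limit, support each weak-end call. If all guides saturate in both strains, use the six-doubling samples or mark the gene unresolved.

Few hits of this kind have been independently confirmed, so rebuild the important ones with weak, strong and non-targeting guides. The strong guide should hurt both strains, while the weak one should reveal their difference.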